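Does a bigger signal mean more of what you wanted? Virologists often gauge HIV particle release by measuring its main structural protein in culture fluid. Yet a drug that prevents assembly can increase the reading as particle numbers plunge, probably because loose protein leaves the cells and the antibody detects that too. An assay can respond to more than its label promises.

Consider a decision in immunology.

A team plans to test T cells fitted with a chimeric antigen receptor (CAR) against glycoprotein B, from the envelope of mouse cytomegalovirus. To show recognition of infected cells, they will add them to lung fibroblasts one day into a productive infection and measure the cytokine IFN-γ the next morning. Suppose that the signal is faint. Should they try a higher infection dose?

That adjustment turns up two possible sources of signal at once, and a detector that cannot distinguish them will flatter whichever one you had in mind. More infection means more infected cells, but also more free particles studded with glycoprotein B. In the HIV assay particles were the quarry, whereas here they are the interference. The team could celebrate a stronger response with no gain in cell recognition. Nor would one spin in a centrifuge separate the sources, since infected cells keep shedding.

Free particles can switch on these CAR T cells directly, so cytokines rising with dose would leave the question open. The next experiment should omit the fibroblasts: 50,000 T cells, purified virus at zero and 0.5–8 infectious units per cell, and a 24-hour reading, with unmodified and irrelevant-CAR cells for comparison. Meanwhile, the team should stain intact fibroblasts on successive days, since surface antigen can be scarce early, and test for specific killing once it is well displayed.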